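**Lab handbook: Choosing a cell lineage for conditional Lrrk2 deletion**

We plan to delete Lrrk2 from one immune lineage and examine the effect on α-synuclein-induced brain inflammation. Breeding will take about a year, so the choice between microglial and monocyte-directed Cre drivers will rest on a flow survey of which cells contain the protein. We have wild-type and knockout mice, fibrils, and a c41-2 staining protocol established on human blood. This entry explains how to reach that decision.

Run the survey in BAC transgenics that overexpress normal mouse Lrrk2 under its native promoter (JAX 012466). Ordinary mouse macrophages have about fivefold less protein than human ones, so a wild-type survey could leave every lineage at background, whichever clone you buy. The transgene brings macrophages to roughly human levels.

1. **Include knockouts in every run, and add a few nontransgenic littermates.** The former define background, while the latter test whether native protein is detectable.

2. **Titrate on spleen, where cells are plentiful.** Surface-stain, fix, permeabilize and add Alexa Fluor 647-conjugated c41-2. Maximize separation of transgenic from knockout live CD45-positive, CD11b-positive cells. Separation in transgenics alone puts endogenous protein below detection. No separation in either group means you should troubleshoot staining.

3. **Recruit monocytes, because resting brain has very few.** Inject 10 µg fibrils bilaterally into the midbrain, include saline controls, and collect at 72 hours. To release cells, digest perfused midbrain for 35 minutes at 37°C with 1 mg/mL collagenase IV and 20 µg/mL DNase I.

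4. **Gate all candidates.** Remove neutrophils using Ly6G, then split CD11b-positive cells into CD45-low microglia and CD45-high infiltrates. Retain both Ly6C fractions, since the negative one may hold the most protein.

5. **Subtract matched backgrounds.** Take the transgenic median minus the parallel knockout median for each population and tissue, so that autofluorescence does not decide the ranking.

6. **Check the pattern.** Anticipate signal in both monocyte-enriched fractions and little in microglia or T cells. Paired blood reveals whether levels are higher in recruited cells.

7. **Confirm before breeding.** If infiltrates lead, favor a driver covering both fractions, but first immunoblot sorted wild-type cells. This approach has had little validation, the species gap comes from cultured cells, and overexpression can change behavior. Label the survey as overexpression data, and remember that flow-negative microglia may still contain Lrrk2.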